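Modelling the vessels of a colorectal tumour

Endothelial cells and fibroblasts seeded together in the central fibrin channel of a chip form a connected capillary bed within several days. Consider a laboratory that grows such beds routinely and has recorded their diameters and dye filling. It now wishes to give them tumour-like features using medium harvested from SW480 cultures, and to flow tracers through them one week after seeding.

Use about one-third conditioned medium, beginning at 48 hours. Proportions of one-half or above induce tumour-associated markers more strongly, but the vessels overgrow and no longer conduct flow dependably. The dose must therefore be selected by dextran passage through the chip on day seven. Because this limit rests on qualitative evidence from one line, check nearby and lower fractions too.

Remove supplemental VEGF and FGF from all chips after 24 hours, the schedule established for this dose. Test continued supplementation alongside, since it supports perfusable unconditioned networks in some laboratories.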